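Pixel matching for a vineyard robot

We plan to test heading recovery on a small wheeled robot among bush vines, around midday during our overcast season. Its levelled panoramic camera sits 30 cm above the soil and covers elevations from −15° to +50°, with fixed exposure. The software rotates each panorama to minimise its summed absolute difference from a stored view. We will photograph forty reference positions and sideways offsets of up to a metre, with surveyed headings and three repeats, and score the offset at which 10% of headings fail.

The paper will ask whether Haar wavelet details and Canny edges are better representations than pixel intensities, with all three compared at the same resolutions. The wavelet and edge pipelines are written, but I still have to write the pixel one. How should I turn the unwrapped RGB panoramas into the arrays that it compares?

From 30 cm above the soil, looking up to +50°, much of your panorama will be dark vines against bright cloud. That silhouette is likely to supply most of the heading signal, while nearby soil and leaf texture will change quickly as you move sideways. But will the silhouette itself stay put? Its largest features belong to the nearest vines, which shift most when the robot moves. Every pixel where vine falls on bright cloud adds a large difference, so the matcher risks rotating to follow those vines at the expense of the true heading.

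Haar details and Canny edges both turn smooth sky into values near zero, so they escape that large penalty over whole patches of the image. If they beat plain greyscale, you could not tell whether their features helped or whether suppressing the sky was enough.

I would therefore use the same greyscale conversion as the other pipelines, store it as floating point, and find the sky with a threshold from each image's histogram. Set those pixels to zero in both stored and current views, keep all other intensities, and then downsample. Inspect a few results to confirm that pale soil survives and skyline contrast has fallen. Make this your main baseline, with raw greyscale reported alongside, and call wavelets or edges better only if they beat the version with the sky zeroed.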